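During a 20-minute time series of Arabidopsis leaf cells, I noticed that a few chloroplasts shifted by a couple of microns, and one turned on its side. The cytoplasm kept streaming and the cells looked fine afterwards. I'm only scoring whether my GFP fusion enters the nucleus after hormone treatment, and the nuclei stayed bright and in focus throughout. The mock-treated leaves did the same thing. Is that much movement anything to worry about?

No, that's normal behaviour for living leaf cells, and you can go ahead and score the series. Chloroplasts routinely drift and tilt, and blue light, including the 488 nm excitation used for GFP, can prompt them to reposition. A couple of microns in 20 minutes is modest. Continued streaming is a good sign that the cells were healthy, and the same movement in the mock tells you it isn't specific to the hormone.

Since your nuclei stayed bright and in focus, there's no reason to change the mounting or imaging settings. A few habits will help when you come to score:

- Check the nuclear outline in each frame if you use a fixed measurement region, because nuclei can wander a little too.
- Glance at the chlorophyll or brightfield channel if one nucleus suddenly dims or brightens. A passing chloroplast can briefly shade it or add some signal, and collecting GFP at about 500 to 540 nm keeps most chlorophyll emission out.
- Measure the ratio of nuclear to cytoplasmic intensity after subtracting background, which largely cancels out bleaching and differences in expression. Take the cytoplasmic reading from a strand or the cell edge, avoiding chloroplasts and the vacuole, and make sure the nuclei aren't saturated.
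- Compare each cell with its own first frame, then compare that change between hormone and mock. This is especially useful if the nuclei already contain some GFP at the start.

If a simple yes or no score is all you need, decide on the criterion beforehand and score with the treatment labels hidden. Around ten cells per leaf from at least three plants per treatment is a reasonable starting point, with the plants counted as your replicates. You can keep the cells whose chloroplasts moved in the analysis along with all the others.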